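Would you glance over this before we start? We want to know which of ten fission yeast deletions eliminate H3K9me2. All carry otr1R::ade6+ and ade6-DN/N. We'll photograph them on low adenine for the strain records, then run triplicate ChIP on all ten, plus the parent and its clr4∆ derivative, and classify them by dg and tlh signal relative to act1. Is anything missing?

Nonspecific antibody binding is what most reviewers would query, and your clr4∆ sample already measures that background.

I paused at the plates, because an indirect indicator placed ahead of a direct assay can filter out good candidates if its scale is misread. With this reporter, total loss looks nearly white in ade6-m210 strains but can look pink in ade6-DN/N strains, so advancing only whites could lose it. The cause is unknown and experience varies between labs. Your own clr4∆ will show you the shade if you look at it with the rest.

For that to hurt you, though, color would have to decide which strains are tested or how they are classified. You are testing all ten and classifying by the mark itself. Go ahead as planned, and call a strain clr4∆-like when H3K9me2 falls to background at both dg and tlh, whatever its photograph shows.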